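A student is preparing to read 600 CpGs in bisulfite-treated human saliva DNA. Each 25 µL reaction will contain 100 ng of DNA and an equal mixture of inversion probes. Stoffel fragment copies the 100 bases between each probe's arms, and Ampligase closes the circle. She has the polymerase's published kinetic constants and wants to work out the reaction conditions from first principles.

Reads arise from correct, empty and chimeric circles, so useful yield equals total reads × insert fraction. Km governs speed, whereas that fraction reflects competition and can fall as dNTPs rise.

Supply only has to exceed demand: 30,000 genome copies × 600 targets × 100 bases is 3 fmol, and 5 nM provides 125 fmol. She can therefore start at 5–50 nM, filling for 16 hours at 50 °C.

Because labs disagree, she should sequence 5, 50 and 500 nM reactions and choose by insert fraction, then target coverage. Perhaps half her targets will be usable.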